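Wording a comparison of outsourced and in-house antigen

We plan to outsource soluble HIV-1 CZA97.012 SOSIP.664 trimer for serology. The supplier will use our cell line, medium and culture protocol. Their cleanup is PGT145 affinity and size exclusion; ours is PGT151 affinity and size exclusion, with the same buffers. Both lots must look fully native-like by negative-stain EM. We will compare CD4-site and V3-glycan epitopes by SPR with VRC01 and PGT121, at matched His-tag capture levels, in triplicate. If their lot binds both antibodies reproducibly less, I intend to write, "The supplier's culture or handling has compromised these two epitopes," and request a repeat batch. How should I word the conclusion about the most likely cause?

Before assigning fault, imagine that the supplier does everything correctly, and ask whether their lot could still bind less. Having less protein on the chip would do it, but matched His-tag capture largely removes that explanation. Triplicates make random error unlikely. Size exclusion and native-like EM images argue against aggregation or collapsed trimers, while the shared cell line, medium, protocol and buffers remove most intended differences in production.

One deliberate difference remains, which is the affinity antibody. A trimer preparation is a mixture of molecules carrying different glycans and favouring slightly different conformations, and a column keeps those that its antibody binds well. PGT145 recognises the apex, whereas PGT151 recognises the interface between gp120 and gp41, and each depends on different glycans. The two columns can therefore recover different populations from an identical harvest. Binding and elution may also leave those populations in subtly different states.

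You might expect this not to matter, because VRC01 and PGT121 bind elsewhere. However, the apex is structurally coupled to the V3 base and CD4 site, and glycans influence access to both. Negative-stain EM shows overall shape and cannot resolve such details, so both lots could pass while binding differently. A handling fault remains possible, but supplier and column change together in your comparison, and SPR cannot separate them. If the column is responsible, a repeat batch would reproduce the result.

Write: "The supplier's lot binds VRC01 and PGT121 less, most likely because PGT145 and PGT151 purification yield antigenically different native-like trimer populations. These data do not establish a culture or handling fault." Treat that cause as probable but unproven. Hold the repeat request, and split one in-house harvest between both columns, comparing the products by the same SPR assay.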